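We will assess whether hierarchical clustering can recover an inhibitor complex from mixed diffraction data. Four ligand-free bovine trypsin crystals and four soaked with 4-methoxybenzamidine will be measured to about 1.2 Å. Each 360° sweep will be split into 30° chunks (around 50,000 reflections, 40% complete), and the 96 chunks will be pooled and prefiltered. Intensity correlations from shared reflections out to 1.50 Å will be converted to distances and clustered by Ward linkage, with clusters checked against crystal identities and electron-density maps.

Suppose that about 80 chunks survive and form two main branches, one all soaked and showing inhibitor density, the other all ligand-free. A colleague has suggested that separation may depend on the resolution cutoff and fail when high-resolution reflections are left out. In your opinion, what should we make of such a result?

Your colleague's suggestion turns on where the inhibitor's signal lies in reciprocal space. Adding about eleven ordered non-hydrogen atoms and displacing water from the specificity pocket changes structure factors across low and medium resolution as well as high. Correlations on ordinary intensities are also dominated by the stronger, lower-resolution reflections. For the cutoff to be decisive, the distinguishing information would have to sit mainly in the weak outer shells, which is unlikely. Two chunks that are each 40% complete should typically share thousands of reflections at 1.50 Å. Cutting to 2.5 Å leaves roughly a fifth of those, usually still plenty. A severe cut could eventually make the correlations noisy, but that would not undermine the separation you obtained.

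The soak also does more than deliver inhibitor. Any cosolvent, osmotic change or extra handling can alter the cell and solvent structure, and cryoprotection and cooling add variation between crystals. These effects could contribute to the distance between branches. However, random handling differences would be unlikely to sort eight crystals exactly by treatment. A systematic soak effect could, but it would not produce inhibitor-shaped density in the pocket of one branch alone. A mock soak would matter only if you wanted to attribute the whole distance to binding. Likewise, radiation damage would tend to sort chunks by exposure order, which is not the main split you describe.

I would take the result as a successful recovery of the inhibitor complex from mixed data, supported by both crystal identities and maps. Report it for the roughly 80 of 96 chunks that passed filtering, at the 1.50 Å cutoff. I expect the two branches to persist with moderate truncation. Reclustering at 2.0, 2.5 and 3.0 Å would cheaply show how far the method extends, but your conclusion does not depend on it.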